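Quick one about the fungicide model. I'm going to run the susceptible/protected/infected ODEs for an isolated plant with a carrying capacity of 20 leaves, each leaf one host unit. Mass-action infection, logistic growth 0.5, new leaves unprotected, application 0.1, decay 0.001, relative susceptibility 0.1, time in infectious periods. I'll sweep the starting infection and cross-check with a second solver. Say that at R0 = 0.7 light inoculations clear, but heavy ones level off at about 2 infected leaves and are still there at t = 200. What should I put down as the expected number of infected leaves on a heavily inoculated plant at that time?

The obvious entry is 2, since the heavy inoculations settle there and a second solver should agree. But both solvers treat leaves as continuous, and your plant has at most 20 whole ones, infected and removed at random.

At the plateau, infection and removal are about balanced. With two infected leaves, the chance that the next two of those events are both removals is roughly one in four. Once the count reaches zero it stays there, because an isolated plant has no outside inoculum. Even a dip gets little help recovering, as protection builds up and infection then declines at R0 = 0.7. I'd roughly expect clearance within a few to a few tens of infectious periods, and you're waiting 200.

So put down approximately zero as the expected number, and report 2 only as the deterministic equilibrium. Gillespie simulations with the same rates will give you the distribution of clearance times. The bistability could persist in a large population of leaves, but this plant will almost certainly have cleared.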